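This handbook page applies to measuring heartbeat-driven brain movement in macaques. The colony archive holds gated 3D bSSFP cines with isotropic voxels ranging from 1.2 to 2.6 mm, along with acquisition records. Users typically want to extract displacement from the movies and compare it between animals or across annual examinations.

1. Sort scans by acquired voxel size before running phase-based optical flow. Beyond about 1.8 mm, estimates can rise, possibly because intensity fluctuations in tissue-fluid voxels resemble motion.
2. Compare only scans sharing one resolution between 1.2 and 1.8 mm. Equalising matrix and physical smoothing does not make the others comparable.
3. Treat larger amplitudes in coarse scans as suspect, since partial volume need not dampen estimates.
4. Before pooling, image one animal twice per resolution and judge discrepancies against repeat variability. The cutoff is tentative, especially in macaques, and has no accompanying correction.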